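Living samples respond to preparation, and our instruments cannot distinguish that response from what was there before. In electrophysiology, merely bringing a pipette up to a cultured neuron and sealing it on sends a calcium wave into some surrounding cells. For several minutes, those cells fire more readily than they normally would.

In microscopy, young neurons filled with dye in live brain slices can carry fewer spines, the protrusions that receive synapses, than neurons fixed in place. Slicing or filling possibly makes them withdraw. Either way, a technically excellent measurement may describe an altered cell.

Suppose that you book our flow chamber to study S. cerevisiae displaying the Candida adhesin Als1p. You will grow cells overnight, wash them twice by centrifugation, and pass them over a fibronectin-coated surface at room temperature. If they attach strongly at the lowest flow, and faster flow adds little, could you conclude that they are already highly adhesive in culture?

These cells would meet force before they met our pump. The washes stand where the pipette or the slicing stood, and attachment stands where firing or spine number did. You also lack a counterpart to the neurons fixed in place. Because Als proteins respond to force, we would suspect inflated initial attachment, leaving less room for flow to act.

In yeast displaying the related Als5p, one spin and gentle resuspension can increase initial binding about 1.7-fold. That figure cannot be assumed for Als1p, so check before concluding anything. Grow cells in buffered medium that can also run through the chamber. Load one portion directly, and another after your two washes, performed in the culture's own medium. Use triplicates from at least two cultures. If washing is harmless, the portions should agree. Otherwise, report the never-centrifuged portion as your baseline.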